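Add the plant hormone auxin to suitably engineered yeast, and a tagged protein can largely vanish within an hour. A receptor links it to the cell's disposal machinery. Yet very abundant receptor can leave more protein behind, possibly because separate receptor molecules occupy each partner and fail to join them.

Chemists meet something similar when they tag ketones in natural organic matter for mass spectrometry. A middling reagent dose labels well, while a huge dose does hardly better than a tiny one, for no known reason. What these cases share is a curve that bends back.

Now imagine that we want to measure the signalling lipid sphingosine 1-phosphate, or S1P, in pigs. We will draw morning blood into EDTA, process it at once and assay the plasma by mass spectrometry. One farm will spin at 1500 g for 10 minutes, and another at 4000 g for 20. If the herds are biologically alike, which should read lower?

Knowing that platelets carry S1P, you may pick the second farm. But you would be extending a trend to its extreme, with centrifugal force in place of receptor or reagent. Red cells hold S1P too, and might give some up under compression. We could end up inventing a difference between herds.

In human citrate plasma, 2000 g or more for 20 minutes can push S1P slightly back up. Laboratories don't all agree, and for pig blood in EDTA it remains a suspicion. Nor is simply easing off sufficient, because moderate spins sometimes leave plenty of platelets. So split fresh blood between the protocols, count platelets and compare paired S1P values. Predict that the first farm reads lower only if its platelets are gone. Then give both farms the same 10-minute spin at 1500 g, re-spinning the separated plasma at 15,000 g for 10 minutes if counts stay high.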